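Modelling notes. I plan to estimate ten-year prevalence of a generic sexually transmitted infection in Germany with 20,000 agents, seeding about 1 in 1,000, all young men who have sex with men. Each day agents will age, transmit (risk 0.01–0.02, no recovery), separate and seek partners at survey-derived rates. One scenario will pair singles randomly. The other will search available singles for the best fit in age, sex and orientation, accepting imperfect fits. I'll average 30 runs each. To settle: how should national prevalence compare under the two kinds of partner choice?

My 20 seeds sit in a small subgroup. Daily risk of 0.01–0.02 means transmission takes roughly 50–100 days, so lasting partnerships usually transmit, and ten years allows many generations. Random pairing exports infection immediately, whereas good matching lets it saturate locally and escape through mismatches and ageing.

Does my scale distort that escape? At roughly three new partners a year, about 160 agents pair daily. If around 2% are men who have sex with men, that leaves about three, often with nobody young. Germany would offer thousands of times as many. Compatible candidates therefore run out in my model, and accepting imperfect fits creates artificial bridges across age and orientation. Each bridge can start a permanent, growing chain, so even a modest excess matters. Averaging 30 runs preserves this bias, while random pairing is largely insensitive to pool size.

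I expect lower prevalence with best-fit matching, but 20,000 agents will probably overestimate that scenario's national prevalence and understate the gap, especially at the higher risk. Before quoting national figures, I'll repeat at 100,000 and a million agents, tracking mismatches and prevalence until they stabilise, or set mixing between groups explicitly from survey data.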